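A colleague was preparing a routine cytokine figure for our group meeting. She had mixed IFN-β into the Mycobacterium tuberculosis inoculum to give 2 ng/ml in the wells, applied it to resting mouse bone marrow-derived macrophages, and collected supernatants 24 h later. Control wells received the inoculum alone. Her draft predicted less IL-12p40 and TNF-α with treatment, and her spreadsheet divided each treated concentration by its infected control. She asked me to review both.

The direction of these cytokine changes depends on when macrophages meet IFN-β. Exposure starting 8–12 h before infection can raise IL-12p40 and TNF-α even while IL-10 rises, so pretreated cultures need their own prediction. Her IFN-β was in the inoculum, however, and reached the cells together with the bacteria. That schedule favors suppression, with IL-10 accounting for much of the fall in IL-12p40. Her prediction is therefore sound, and dividing by the infected controls is the right calculation. I told her to make the figure as planned.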